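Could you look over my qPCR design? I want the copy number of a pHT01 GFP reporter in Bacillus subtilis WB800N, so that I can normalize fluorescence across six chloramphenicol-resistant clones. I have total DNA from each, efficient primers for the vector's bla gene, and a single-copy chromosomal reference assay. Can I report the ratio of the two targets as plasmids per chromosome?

That ratio would be roughly one even without a plasmid. WB800N, like WB800, has a pBR322 derivative integrated at ispA, contributing bla, the ColE1 origin, much of tetA, and cat, which neo interrupts in WB800N. Your reporter can also recombine with this DNA, giving resistant cells with no free plasmid. Subtracting the background or switching to GFP primers would still count integrated copies as plasmids.

The best fix is to move the reporter into a host without vector remnants, such as KO7. To keep your present clones, work in this order.

1. Restreak them, and include untransformed WB800N in every assay.
2. Incubate the cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep.
3. Run uncut and digested samples beside the original reporter. Require free plasmid and every expected fragment, with neither in the host lanes.
4. Quantify the passing clones using a GFP target.

An integrated copy can accompany free plasmid, and the frequency of integration is not established. If one extra copy would change your conclusion, also test for chromosome-vector junctions.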